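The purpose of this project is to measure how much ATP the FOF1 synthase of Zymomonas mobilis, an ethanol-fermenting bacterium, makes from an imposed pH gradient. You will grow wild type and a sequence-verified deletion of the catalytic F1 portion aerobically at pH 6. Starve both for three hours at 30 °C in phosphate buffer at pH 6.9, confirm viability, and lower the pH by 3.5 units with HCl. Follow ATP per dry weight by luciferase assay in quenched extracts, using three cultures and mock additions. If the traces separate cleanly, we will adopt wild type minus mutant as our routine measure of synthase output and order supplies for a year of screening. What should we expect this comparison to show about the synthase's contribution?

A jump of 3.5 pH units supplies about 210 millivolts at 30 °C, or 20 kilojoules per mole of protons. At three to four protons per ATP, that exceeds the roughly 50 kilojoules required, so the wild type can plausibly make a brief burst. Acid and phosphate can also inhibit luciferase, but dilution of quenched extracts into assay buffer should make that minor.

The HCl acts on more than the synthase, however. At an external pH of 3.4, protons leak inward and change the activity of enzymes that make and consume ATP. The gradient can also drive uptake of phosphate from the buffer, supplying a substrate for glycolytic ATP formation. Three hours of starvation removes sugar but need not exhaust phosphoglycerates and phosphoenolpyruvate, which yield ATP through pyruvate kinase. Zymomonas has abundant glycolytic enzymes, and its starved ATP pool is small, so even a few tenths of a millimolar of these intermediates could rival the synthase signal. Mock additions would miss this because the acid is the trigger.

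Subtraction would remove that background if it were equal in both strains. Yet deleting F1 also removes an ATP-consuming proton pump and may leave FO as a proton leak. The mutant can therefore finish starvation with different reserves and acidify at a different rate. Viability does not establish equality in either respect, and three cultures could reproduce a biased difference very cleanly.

The blank therefore needs its own positive control. After three hours without food, can this mutant still make glycolytic ATP at all? If it cannot, it will look like a perfect blank while omitting the very background it should measure. Supplying sugar would test that directly.

The design alone cannot predict the outcome. Experimental evidence on these mutants, still rather limited, suggests that cells lacking F1 show no rise with acid and only a weak one with glucose. Cells lacking FO can keep a normal glucose response and a modest acid response. Proton leakage is only a suspected cause of the F1 mutant's impairment.

Expect a wild-type rise and a flat mutant, which would not establish how much ATP the synthase made. Hold the order for a pilot that adds an FO deletion and a parallel 5 mM glucose pulse for each starved strain. Adopt a provisional subtraction only with a mutant that responds normally to glucose. Overestimation by the present method is plausible, but its size is unknown.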